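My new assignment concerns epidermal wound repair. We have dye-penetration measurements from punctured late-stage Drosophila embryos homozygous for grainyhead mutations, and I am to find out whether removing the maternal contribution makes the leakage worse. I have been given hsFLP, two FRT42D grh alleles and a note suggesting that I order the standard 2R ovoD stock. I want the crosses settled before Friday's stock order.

I should order FRT42D ubi-GFP and select embryos by their lack of fluorescence. The suggested ovoD chromosome is lethal over grh, so it would leave me without mothers. An insertion in grh is the likely but unmapped cause. Counting non-balancer adults from an unshocked cross would confirm the lethality.

I will cross hsFLP; FRT42D grh/CyO virgins to the GFP males and give the larvae one to two hours at 37°C on two days running. Their non-Curly virgin daughters will go to GFP-free grh heterozygotes. Since heterozygous germlines put GFP in every egg, I can pick dark embryos early and age them for wounding. Unshocked mothers should lay essentially none. Yield will be low, so I will divide my target by the pilot's dark fraction and staged recovery fraction.

Only half the picked embryos will also be zygotic nulls. Missing ftz-lacZ staining cannot identify them, because that reporter may fail without maternal Grh. I need a marker that labels the expected half, or I must report genotype as unknown. I will repeat with the second allele.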